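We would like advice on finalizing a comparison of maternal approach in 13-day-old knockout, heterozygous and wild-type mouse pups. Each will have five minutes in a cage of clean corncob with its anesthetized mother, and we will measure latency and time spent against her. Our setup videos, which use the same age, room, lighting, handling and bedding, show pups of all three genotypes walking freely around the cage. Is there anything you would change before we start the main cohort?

I would keep your setup. The concern with this assay comes from bench experience that most mouse pups of about 13 days freeze on entirely clean bedding, which can make an immobile pup seem uninterested in its mother. Mixing in soiled home-cage bedding is the usual best bet when that happens. Your videos show every genotype moving freely under the very conditions you will use, so you have no freezing to correct.

Place the mother the same way each time, start each pup alone at one end, and film from above for the five minutes. Keep her and the waiting pups warm. Between trials, clean and dry the cage and put down new corncob.

Draw zones along her belly and back, then score entry, latency, time in the zones and mean distance to the nearer one. Report immobility alongside these measures. Any pup that never arrives should stay in the latency analysis, censored at 300 seconds, and the model should account for litter.

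Go ahead with the main cohort on clean corncob.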